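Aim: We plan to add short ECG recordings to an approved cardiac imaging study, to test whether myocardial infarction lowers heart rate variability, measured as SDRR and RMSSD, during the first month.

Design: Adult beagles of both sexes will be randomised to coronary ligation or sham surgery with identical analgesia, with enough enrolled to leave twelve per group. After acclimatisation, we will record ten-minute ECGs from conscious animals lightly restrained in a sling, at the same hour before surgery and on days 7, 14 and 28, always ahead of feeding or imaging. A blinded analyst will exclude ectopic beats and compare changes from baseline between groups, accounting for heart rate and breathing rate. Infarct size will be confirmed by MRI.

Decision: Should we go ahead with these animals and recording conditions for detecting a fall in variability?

A calm dog has strong vagal tone and marked sinus arrhythmia, so successive RR intervals commonly differ by many tens of milliseconds or more. Timing error on an ordinary digital ECG is only a millisecond or two, which leaves our beagles plenty of room to show a fall. The sling would threaten that if it frightened them into sustained tachycardia, but they will be acclimatised and only lightly restrained. Recording at a fixed hour, before feeding or imaging, also removes the daily rhythm, the meal and that day's anaesthetic as likely explanations for a difference.

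Ten minutes at around 100 beats per minute gives us about a thousand intervals across well over a hundred breaths. That is ample for RMSSD and for SDRR as a short-term measure. Even a few premature beats could inflate either index, but the heaviest ectopy after ligation should have passed by day 7, and our blinded analyst will exclude what remains. Faster heart rates and altered breathing can also change variability, and the analysis already accounts for both.

Surgery itself may depress variability during the first week, while opioids can raise it. The sham group shares the operation and analgesia, as well as any further habituation to the sling, so these effects should largely cancel. Some recovery by day 28 is plausible, but the recordings on days 7 and 14 should catch a transient fall.

The main uncertainty is variation between dogs. Their coronary collaterals differ, so the same ligation can produce quite different infarcts. Twelve per group gives us about 80 percent power for a difference of 1.2 standard deviations in change from baseline. If those changes have a standard deviation of 25 percentage points, for example, we could detect a fall about 30 points greater than in shams. We could miss a subtle effect, but MRI will show whether a weak result accompanied small infarcts, and that sensitivity is reasonable for a noninvasive addition to an approved study.

We are fairly confident that these animals and conditions will reveal a substantial fall if one occurs, and we should go ahead as planned.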